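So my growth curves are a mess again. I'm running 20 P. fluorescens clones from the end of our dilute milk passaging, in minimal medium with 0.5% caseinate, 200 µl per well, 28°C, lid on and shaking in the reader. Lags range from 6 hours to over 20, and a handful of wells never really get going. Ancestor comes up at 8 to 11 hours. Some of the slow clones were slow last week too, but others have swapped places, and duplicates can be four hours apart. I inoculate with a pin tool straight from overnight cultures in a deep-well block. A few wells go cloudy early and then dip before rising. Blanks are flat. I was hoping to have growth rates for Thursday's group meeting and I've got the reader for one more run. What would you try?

My best bet is uneven inoculation. Pins deliver variable volumes from overnights in different states, and growth on caseinate is very sensitive to starting density because protease has to accumulate first. That would explain both the poor duplicates and the swapping ranks.

For the last run, I'd do this:

- Grow well-aerated precultures for the same length of time, wash in minimal salts to remove carried-over protease, and adjust to OD600 0.2.
- Pipette 20 µl into 180 µl of medium. Triplicates of 20 clones plus six ancestor wells fit easily. Scatter them, mostly inside, and fill unused edge wells with blank medium.
- Add one well per clone with casamino acids replacing caseinate. Normal growth there alongside failure on caseinate suggests a protease defect.
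- Read every 10 to 15 minutes for 48 hours if time allows.

Spot the same suspensions on milk agar too, since your consistently slow clones may be real low producers.

The early clouding and dip is probably casein aggregating and then being digested, so fit rates only after it and call them apparent rates. If the curves are still awkward on Thursday, show time to a fixed OD above that bump, relative to the ancestor, alongside the halos. Report non-growers as such, without fitting a rate.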